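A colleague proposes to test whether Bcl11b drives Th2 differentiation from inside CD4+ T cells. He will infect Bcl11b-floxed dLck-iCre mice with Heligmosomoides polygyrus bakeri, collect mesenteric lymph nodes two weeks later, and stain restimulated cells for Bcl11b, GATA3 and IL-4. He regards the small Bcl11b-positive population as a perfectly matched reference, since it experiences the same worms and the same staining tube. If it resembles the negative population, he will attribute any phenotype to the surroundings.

Cells that keep the protein in an incomplete knockout are not necessarily normal. In precisely this model, these escapers are impaired together with the deleted majority. Relative to cells from control mice, both move from high towards low GATA3, and IL-4 producers make up less of their GATA3-high fraction. Yet mutant cells do have an intrinsic defect, which shows when they share an infected host with control donor cells. His decision rule would thus deliver the wrong answer.

The escapers likely receive too little IL-4 from their deleted neighbours, since Th2 cells use that cytokine to differentiate. They might instead have a fault of their own, such as one lost allele, or be deleted cells with residual protein. The same revisions are needed either way.

He should begin by adding separate control animals to the first infection, ideally carrying the Cre without a floxed allele, and treating them identically. Their CD4+ cells are the standard against which to judge the escapers. Only escapers that meet that standard are usable controls. When they fall short, as he should expect here, their similarity to deleted cells cannot rule out an intrinsic requirement.

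He should also build mixed bone marrow chimeras, which provide the shared environment he values with independently derived control cells. Lethally irradiated CD45.1 mice can be reconstituted with CD45.1/CD45.2 Cre-negative floxed marrow and CD45.2 mutant marrow at 1:1, then rested for a minimum of eight weeks before infection.

At harvest, he should use the CD45 markers to remove surviving host cells and distinguish the donors, then determine what fraction of each donor's CD4+ T cells is GATA3+ IL-4+. A lower mutant fraction beside responding controls in the same mouse demonstrates an intrinsic defect.

I recommend proceeding with both additions and basing the conclusion on the comparison between donors.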